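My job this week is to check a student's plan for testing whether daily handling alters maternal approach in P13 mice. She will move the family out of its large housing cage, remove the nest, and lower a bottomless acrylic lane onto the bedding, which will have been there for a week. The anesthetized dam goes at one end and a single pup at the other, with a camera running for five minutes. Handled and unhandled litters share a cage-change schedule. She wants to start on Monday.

The thing I look for in such plans is whether the pup lands on a totally unfamiliar floor. With only clean bedding underfoot, most mice this age may stay frozen even though their mother is close by. That would matter for a handling experiment, because altered fearfulness could then look like altered attachment. The remedy in a fresh cage is to mix roughly 30 cc of used home bedding into 100 cc of clean.

Her lane has no bottom, though, and stands inside the family's own cage. From start to finish, each pup will be walking on bedding it has lived on for a week. Home odor is already there, and the shared changing schedule keeps it comparable between groups. I see no reason to prepare a mixture.

I'll tell her to begin on Monday as planned. She should keep the dam and waiting pups warm, position the dam consistently, and score immobility alongside approach. We will compare latencies in the ordinary way, censoring non-arrivals at five minutes and accounting for litter.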